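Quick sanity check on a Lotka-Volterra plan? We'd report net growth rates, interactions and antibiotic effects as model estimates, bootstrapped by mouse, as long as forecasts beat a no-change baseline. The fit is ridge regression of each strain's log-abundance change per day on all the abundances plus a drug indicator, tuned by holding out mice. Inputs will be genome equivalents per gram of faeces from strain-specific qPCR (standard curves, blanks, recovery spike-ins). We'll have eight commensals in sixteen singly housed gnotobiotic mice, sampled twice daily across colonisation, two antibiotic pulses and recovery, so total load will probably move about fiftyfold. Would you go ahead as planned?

A fiftyfold swing in total load would be dangerous with relative abundances, because one strain's collapse would look like another's growth. Here each strain is measured per gram against its own standard curve, so that ambiguity does not arise.

What else separates a sample taken under antibiotic from one taken before it? Extraction efficiency and PCR inhibition may change with the faeces, but recovery spike-ins track those losses, and blanks show where low signals stop being credible. Water content may shift too, though probably by little compared with fiftyfold. DNA from killed cells can blur the timing of a decline, but mouse gut transit takes hours, so it should mostly clear within a sampling interval or two.

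Could the drug indicator merely stand in for low abundance or time since colonisation? Colonisation and recovery both supply low densities without dosing, and the second pulse repeats the challenge at a later time. These contrasts give the regression a fair chance of separating drug effects from release from competition.

Do the held-out mice offer a fair comparison? Single housing removes exchange between cagemates, and holding out whole animals keeps neighbouring time points from leaking into validation. Bootstrapping by mouse respects the same structure. The defined community also leaves no unmeasured resident bacteria to differ between animals.

Measurement noise enters both the starting abundance and the subsequent change, which can mimic self-limitation and flatter a forecast against a no-change baseline. That would matter most in a community sitting near equilibrium. Here the imposed excursions should greatly exceed ordinary qPCR error.

Each strain's equation has ten coefficients, informed by sixteen densely sampled trajectories. Strains that move together may still have poorly separated interactions, and ridge will shrink them. However, the stated claim is that these are estimates from a model with some forecasting skill, which is what the design can support.

Yes, I would go ahead as planned.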